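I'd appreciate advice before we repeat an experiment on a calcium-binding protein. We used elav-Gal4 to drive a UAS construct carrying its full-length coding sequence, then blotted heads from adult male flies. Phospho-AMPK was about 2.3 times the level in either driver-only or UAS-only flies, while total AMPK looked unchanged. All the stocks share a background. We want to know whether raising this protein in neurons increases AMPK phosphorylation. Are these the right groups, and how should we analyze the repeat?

Your three groups suit the question, so keep them.

Parental controls fall short for this readout when Gal4 drives an RNAi hairpin in neurons. Even a hairpin with nothing to silence can give around two to three times the usual head phospho-AMPK, which makes a driven non-targeting hairpin the necessary baseline for knockdowns. Your driver, tissue and fold change resemble that case, but your construct encodes a protein. You are not inducing RNAi, so you have no need for that extra cross.

I would run the repeat as follows.

1. Set up several independent crosses per genotype with the same food, temperature and crowding. If your elav-Gal4 is on the X chromosome, take it from the mothers so that sons inherit it.
2. Decide on the number of replicates beforehand, counting a pool of heads from each cross as one.
3. Snap-freeze age-matched males in the same feeding state, and prepare extracts with phosphatase inhibitors. Verify that your protein is overexpressed.
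4. Distribute the groups evenly across gels and quantify unsaturated bands for phospho-AMPK, total AMPK and a loading control.
5. Express each sample as phosphorylated over total AMPK. Use the loading control to check that total AMPK really is steady.
6. Analyze the log ratios with genotype and gel as factors. Compare the overexpressing flies with each parental control, and convert the differences back to fold changes with confidence intervals.

If the signal is again clearly higher than in both controls, report that neuronal overexpression of the protein increases head AMPK phosphorylation. Keep the claim to overexpression, since the protein's role at normal levels is a separate question.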